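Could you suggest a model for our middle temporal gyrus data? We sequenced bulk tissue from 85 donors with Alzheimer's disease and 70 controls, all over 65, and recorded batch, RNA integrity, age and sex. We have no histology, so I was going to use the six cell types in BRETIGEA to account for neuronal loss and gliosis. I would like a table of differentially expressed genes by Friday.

A quick six-type table would claim adjustment for oligodendrocyte progenitors (OPCs) using a score that may barely track them. Their BRETIGEA markers typically intercorrelate around 0.1, versus 0.4–0.8 for other types, so plan on the other five.

To confirm, compute the median pairwise Pearson correlation among each type's top 100 markers. Then re-estimate composition 100 times from 50 random markers out of the top 500 (25 of 250 for OPCs), and correlate the runs. Exclude types whose markers barely correlate and whose runs disagree. Fit the rest alongside diagnosis and your recorded covariates.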